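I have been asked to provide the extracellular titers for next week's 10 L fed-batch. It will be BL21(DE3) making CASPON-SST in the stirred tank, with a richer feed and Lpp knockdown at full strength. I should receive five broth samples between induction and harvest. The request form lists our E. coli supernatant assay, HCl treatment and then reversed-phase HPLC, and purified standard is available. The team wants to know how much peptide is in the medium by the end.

First I must save supernatant for SDS-PAGE before any acid or filter touches it. In this kind of run, the listed assay often misses nearly all extracellular CASPON-SST, so I could report failure for a good batch. A spike would only reassure me about the instrument.

After pelleting the cells, I'll heat the saved liquid in SDS sample buffer and run several dilutions on a 10–20% Tricine gel against diluted standards. I need same-age supernatant from an uninduced knockdown culture too. A strong host band at the product's position would mean confirming identity before quantifying. From the Coomassie stain I'll read only intact peptide, within the linear range. Micrograms per microliter of original supernatant loaded equals g/L.

I'll also inject the first, middle and last samples. If HPLC is low, I'll compare prepared and untreated portions on a gel at equal supernatant loads. A missing band implicates preparation, while a retained band needs identifying before I suspect the chromatography.

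The team gets the gel titers, and HPLC stays off the report until it agrees with them.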